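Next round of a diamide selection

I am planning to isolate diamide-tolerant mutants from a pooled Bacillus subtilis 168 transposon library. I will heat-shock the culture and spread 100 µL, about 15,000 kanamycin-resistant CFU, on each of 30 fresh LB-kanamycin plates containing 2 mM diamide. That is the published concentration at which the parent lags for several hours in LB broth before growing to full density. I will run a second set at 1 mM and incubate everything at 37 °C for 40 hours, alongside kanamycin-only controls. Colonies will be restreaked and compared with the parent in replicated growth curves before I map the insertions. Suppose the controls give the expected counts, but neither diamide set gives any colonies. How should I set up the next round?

A lag followed by full growth in broth does not mean that an isolated cell can form a colony at the same concentration. Diamide is used up as it oxidizes thiols, so a dense culture can collectively lower the dose until the remaining viable cells resume growth. Your 15,000 scattered cells face about 50 µmol in a 25 mL plate at 2 mM, with diffusion replacing whatever they consume. Even 1 mM could be well beyond what any single insertion can rescue.

The heat shock may also change what you are selecting. If it is the usual treatment near 80 °C, it kills vegetative cells and leaves only spores. You would lose mutants that cannot sporulate, and require the rest to germinate and grow out under thiol stress, which the broth figure probably never tested. If it is milder, you are still plating recently stressed cells. Normal counts on kanamycin would not exclude either effect, since those cells recover without diamide.

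Those counts would, however, rule out a dead inoculum or a general problem with the medium or antibiotic. Too few cells is also an unlikely explanation, because 450,000 CFU per set should sample a typical library many times over. Degraded diamide would give you more growth, and 40 hours should reveal most usefully tolerant colonies. I would therefore read blank plates as a selection that was probably too harsh, and would not conclude that tolerant mutants are absent. I am fairly confident of that, though less sure how much the heating contributes.

For the next round, use exponentially growing cells from the library without the heat shock, or allow a short recovery into vegetative growth if that step is needed to make the library. First plate a kanamycin-resistant control with parental tolerance, prepared the same way and at the same density, on fresh plates containing 0, 0.05, 0.1, 0.2, 0.4, 0.6 and 1 mM diamide. Then screen the library at the lowest concentration that almost abolishes its colonies, and carry on with your planned restreaking and growth curves.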